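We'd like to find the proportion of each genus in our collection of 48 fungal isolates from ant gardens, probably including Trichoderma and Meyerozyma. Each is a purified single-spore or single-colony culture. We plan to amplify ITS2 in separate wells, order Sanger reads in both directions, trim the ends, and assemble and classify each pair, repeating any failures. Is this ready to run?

Mixed templates are the usual concern, but your purified cultures take care of contamination by a second fungus. I also considered that you will be cleaning up sequences before tallying genera, since a cleanup biases a tally when it silently removes more of one component. Filtering cloudy juice, for example, lowers its antioxidant readings, probably because active compounds leave on the particles. In pooled Illumina ITS2 work, both genera you mention can suffer a mid-read quality collapse and drop out during filtering and merging unless reads are window-trimmed first.

That distortion requires surviving reads to stand in for abundance. Your Sanger plan counts each isolate once, however many attempts its sequence takes, and a failure remains visible as a well to repeat. This is a standard use of the method, so send the plate as planned.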